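"Zinc reverses it, so zinc explains it" is a tempting misreading of experiments with TPEN, a compound used to deprive cells of that metal. TPEN also takes their copper, and added zinc prevents this too. A process that depends on copper can thus pass the test for zinc.

A lake ecologist can be similarly misled by BES, which inhibits methane-producing archaea. In oxygen-rich water it can boost methane from another source, possibly photosynthetic bacteria, so an unchanged rate may conceal real inhibition. Each intervention moves two things while the interpretation allows for one.

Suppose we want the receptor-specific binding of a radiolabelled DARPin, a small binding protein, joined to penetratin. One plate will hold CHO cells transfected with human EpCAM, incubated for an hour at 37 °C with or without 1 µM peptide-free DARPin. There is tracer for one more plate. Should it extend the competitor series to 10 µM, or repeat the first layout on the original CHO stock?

The cases line up as follows.

| Intervention | Intended effect | Additional effect | Error |
|---|---|---|---|
| Zinc with TPEN | Spares zinc | Spares copper | Zinc overcredited |
| BES | Stops archaea | Raises other production | Archaea undercredited |
| Free DARPin | Occupies EpCAM | May reduce nonspecific binding | EpCAM possibly overcredited |

The last row is a suspicion borrowed from nanobodies, where excess peptide-free protein can diminish a penetratin conjugate's binding to nominally receptor-negative cells. The protein itself may help the conjugate cling. Blockable counts therefore need not be receptor-specific, or even a lower bound, and a longer competitor series cannot reveal where they were bound.

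Choose the original CHO cells, which lack human EpCAM.

- Include both blocked and unblocked wells, since unblocked wells alone cannot show whether background is displaceable.
- Match cell amount, tracer, competitor, time and temperature across plates.
- Express each line's drop as a percentage of added activity.
- If the original cells show no drop, keep the ordinary subtraction. If they show one, deduct it from the transfected cells' drop and report the remainder as estimated specific binding.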